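An alteration aimed at one function often damages a second, and the first is credited with both losses.

The R509H mutation in the kinase BRAF is used to ask whether a drug's effect requires two kinase molecules to pair. It also weakens the binding of some inhibitors, so a lost response may reflect less bound drug.

Likewise, replacing phosphorylation sites with alanine can loosen a partner protein's hold nearby, probably because the partner touches those residues too. Phosphorylation then gets undue credit. Both mutants lose something they were assumed to keep.

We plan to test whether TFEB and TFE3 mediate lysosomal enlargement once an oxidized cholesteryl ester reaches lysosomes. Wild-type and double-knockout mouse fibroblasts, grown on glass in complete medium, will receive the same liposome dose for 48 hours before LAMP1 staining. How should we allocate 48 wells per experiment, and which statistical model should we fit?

Any allocation at one dose assumes that the mutant still receives its stimulus. If it receives less, replication only makes a biased estimate more precise. Lipid entry here corresponds to drug or partner binding above, and its loss would inflate the factors' downstream role.

These knockouts can accumulate less dextran even when fed, and no detectable extra cholesterol from liposomes, probably through reduced pinocytosis. Apparent protection may be failed delivery. Laboratories' results are mixed, so check your pair first.

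Run a dose and time grid, extending higher for the knockout. Calculate load in washed cells as treated minus vehicle cholesterol, each per milligram of protein. Allocate wells to several matched loads, their vehicles and one equal-dose comparison. Remeasure load in the main experiment and fit response = genotype + load + genotype × load, using only the range where loads overlap.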